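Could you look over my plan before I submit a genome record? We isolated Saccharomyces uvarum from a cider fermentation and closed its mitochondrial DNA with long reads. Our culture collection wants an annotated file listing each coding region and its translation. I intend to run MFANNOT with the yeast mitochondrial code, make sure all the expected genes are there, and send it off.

Use `-g 4` to set the coordinates, then join the exons and translate them separately with table 3. With the yeast setting, MFANNOT allows AUA starts, which are unproven in these genes. It finds them readily in AT-rich upstream DNA, so your record could contain every expected gene while several have false N-terminal extensions. Table 4 avoids that, but misreads CUN and AUA for S. uvarum. Replace MFANNOT's proteins with your translations, label the record as table 3, and check that the core genes open with AUG before sending it.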